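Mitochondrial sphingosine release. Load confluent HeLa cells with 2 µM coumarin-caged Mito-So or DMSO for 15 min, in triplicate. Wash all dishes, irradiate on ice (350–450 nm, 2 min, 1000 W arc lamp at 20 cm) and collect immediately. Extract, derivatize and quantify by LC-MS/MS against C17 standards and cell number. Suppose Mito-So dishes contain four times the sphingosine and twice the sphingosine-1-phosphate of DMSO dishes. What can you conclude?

My first question is whether the lamp could raise these lipids by itself. Intense near-UV light can stress cells, but the DMSO dishes receive the same exposure, so light alone cannot explain the difference. Coumarin could add some photosensitisation, but that would have to generate three extra cellular pools of sphingosine within two minutes on ice. Direct photolysis is a much easier source.

Is there enough probe for that? Each millilitre of loading solution contains 2,000 pmol, whereas I would roughly estimate endogenous sphingosine at tens of picomoles per million cells. A fourfold rise needs perhaps 100 pmol, so uptake and cleavage of a few percent would suffice, which is reasonable for a lipophilic cation. Some could be released during loading or workup, but the cage should be fairly stable in the dark, and I would expect deliberate irradiation to dominate. An unirradiated Mito-So dish would measure that contribution.

The phosphorylation gives me more pause, because the cells are cold and collected immediately. However, sphingosine-1-phosphate is a much smaller pool, roughly a picomole per million cells, so doubling it takes only about one percent of the added sphingosine. If the kinases can make several picomoles per minute when warm, a ten- to twentyfold slowdown still allows something approaching a picomole during irradiation and collection, especially with extra substrate and incomplete cooling. The twofold rise is therefore plausible, and its being smaller than the sphingosine rise does not imply saturation.

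I conclude that uncaging Mito-So releases sphingosine in the cells and that a small fraction is most likely phosphorylated rapidly to sphingosine-1-phosphate. The fold changes do not give a conversion yield. Because these are whole-cell extracts, mitochondrial release rests on the probe's targeting, and the measurement does not show where phosphorylation occurred or which kinase performed it.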